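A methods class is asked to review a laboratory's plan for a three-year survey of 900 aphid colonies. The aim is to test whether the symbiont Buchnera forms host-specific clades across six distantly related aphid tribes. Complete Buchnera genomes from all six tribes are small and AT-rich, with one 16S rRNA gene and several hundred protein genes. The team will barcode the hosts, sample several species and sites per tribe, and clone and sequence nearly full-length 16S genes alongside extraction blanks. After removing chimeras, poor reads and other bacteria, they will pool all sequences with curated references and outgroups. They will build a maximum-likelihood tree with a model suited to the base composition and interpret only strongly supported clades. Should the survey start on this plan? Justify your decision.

The survey could mislead if something other than ancestry made sequences from one tribe resemble each other, or if the method hid real groupings.

Base composition is the first candidate. AT-rich, rapidly evolving lineages can be drawn together in a tree, and tribes may differ in both respects. However, all six share the AT bias, ribosomal genes are less skewed than the rest of such genomes, and the team uses a suitable model with references and outgroups. Some distortion of the deep branching order remains possible, but the question is whether each tribe's symbionts group together, which depends much less on that order.

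Could different tribes yield different gene copies, so that the tree compares paralogues? The complete genomes show a single 16S gene in every tribe, which removes that concern. They also show that the marker is present throughout and that no tribe is represented only by a tiny genomic remnant. Tribes may carry different secondary symbionts, but nearly full-length clones allow these to be recognised and removed. Unequal amplification would mainly alter the number of clones recovered, and abundance is not the outcome being measured.

Host identity might instead be confounded with locality or with one heavily sampled species. Several species and sites per tribe guard against that, while barcoding catches misidentified aphids. Blanks and chimera removal address laboratory artefacts. Pooling is applied to sequences after they have been obtained, so each keeps its host label, and a common tree gives host specificity a fair chance to fail.

That leaves resolution. The 16S gene may not separate symbionts of closely related species, but these tribes are distantly related, and nearly the whole gene should contain ample variation at that level. Interpreting only strongly supported clades keeps the claims within what the marker can show. Buchnera is also known to be maternally transmitted, so I would expect clades that follow the hosts, although the design does not assume them.

None of these objections holds up against the plan, and I am fairly confident that it will answer its question. The survey should start as written.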